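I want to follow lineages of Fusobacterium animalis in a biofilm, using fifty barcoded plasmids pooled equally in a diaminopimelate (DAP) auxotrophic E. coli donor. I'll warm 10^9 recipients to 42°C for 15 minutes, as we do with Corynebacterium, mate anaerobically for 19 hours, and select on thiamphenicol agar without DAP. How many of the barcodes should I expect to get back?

Most people would fear donor overgrowth, but yours cannot multiply on plates lacking DAP.

What catches my eye is that a rare event has to happen many times over, and your only aid to it comes from a different organism. Bacteria differ in which stresses improve their mating, so a habit that pays in one may leave another at its baseline.

Your warming step will probably do just that, since this regimen brings no significant benefit in F. animalis, as far as is known. The baseline is 10^-8 to 10^-7 transconjugants per recipient, giving you 10 to 100 independent colonies. Expect roughly 9 to 43 barcodes. The rest would be missing before the biofilm formed, and could be mistaken for lineages that died out.

Replace the heat with 15 minutes in 12% (vol/vol) ethanol, for the recipient only, and wash it out before the cells meet. Expect about four times the efficiency, although the evidence covers just one strain and nobody knows why it works. Check it against untreated portions, comparing total colonies as well as the rate.

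You also need more cells. Recovering all k barcodes with 95% probability takes about k × ln(20k) independent transconjugants, or 345 for your pool. That means 3.5 to 35 billion untreated recipients, or about a quarter as many if the gain holds. Allow extra for sibling colonies, and confirm every barcode before seeding the biofilm.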